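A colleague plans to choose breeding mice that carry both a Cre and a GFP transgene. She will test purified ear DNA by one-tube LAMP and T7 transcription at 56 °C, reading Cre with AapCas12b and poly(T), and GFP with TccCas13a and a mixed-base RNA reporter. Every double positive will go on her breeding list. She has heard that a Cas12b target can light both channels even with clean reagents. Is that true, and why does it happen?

Yes, it is true. After recognising its target, AapCas12b itself cuts many RNA reporters, including the mixed-base one. No contaminant is needed. Purified BrCas12b and eBrCas12b cut RNA reporters as well, so substituting them is no dependable escape. What remains unexplained is why some groups get false signals from her enzyme pair while others get clean channels.

Her plan therefore risks selecting Cre-only mice as double carriers. Before choosing animals, she should test each target singly at 1 ng/µL in the finished mixture, with a template-free comparison. If Cre raises the GFP channel, she should repeat without TccCas13a. Fluorescence that remains implicates Cas12b, whereas its loss suggests contamination or a cross-activated Cas13a.

If Cas12b is at fault, GFP should move to HheCas13a and poly(U), since AapCas12b does not cleave that reporter. HheCas13a can fall short in a combined reaction, so she must screen primers and guides, demonstrate a signal and repeat the controls. The breeding list should wait until GFP is reliably detected and Cre-only DNA reads as Cre only.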